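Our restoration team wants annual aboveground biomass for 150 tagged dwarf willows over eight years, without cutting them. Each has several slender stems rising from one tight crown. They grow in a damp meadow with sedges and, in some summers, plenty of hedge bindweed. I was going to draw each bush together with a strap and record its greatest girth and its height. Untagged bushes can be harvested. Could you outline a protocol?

Plan around the worst bindweed summer. Vines twining through a bush add to its strapped girth, and if mass scales with girth squared, a tenth more girth reads as about a fifth more willow. Stripping them out risks tearing off leaves and twigs you want to follow. Greatest girth may win a calibration on clean bushes and still mislead you between years.

Instead, tape all willow stems together at a fixed height below the tangle, passing the tape inside any vine stems. Try 2–3 cm above the crown, and keep the tension consistent. Record height and vine cover too.

Measure untagged bushes of all sizes the same way, ideally about 200, then harvest them, remove the vines and weigh them. Fit ln(mass) = a + b ln(height × basal girth), and compare versions with girth squared and height alone. Back-transform with a bias correction and emphasise stand totals, since single estimates will probably be rougher.

I am reasoning from limited experience with mussel-bound seaweed, so confirm in your first season that basal girth predicts willow mass and that different observers agree.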